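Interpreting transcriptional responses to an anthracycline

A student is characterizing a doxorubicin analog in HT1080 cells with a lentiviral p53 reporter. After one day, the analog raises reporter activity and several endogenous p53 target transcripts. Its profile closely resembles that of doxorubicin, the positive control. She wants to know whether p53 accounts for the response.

Integrated reporters and endogenous genes are both packaged in nucleosomes, so a drug that displaces histones can induce both without p53. Their agreement therefore leaves the mechanism open. Resemblance to doxorubicin adds little, since that drug damages chromatin as well as DNA.

The deciding comparison is between wild-type cells and matched p53 knockouts. Pool several knockout clones and confirm that p53 is absent after drug exposure. Measure both readouts over a fine dose series, since the response may be bell-shaped. Use etoposide as the control that should activate the reporter only in wild type, and aclarubicin as the one that should activate it in both.

After correcting for cell number and confirming signals above background, tabulate treated divided by vehicle and treated minus vehicle. Abolished induction establishes dependence. Surviving induction reveals an independent component without excluding a contribution from p53, and calls for a micrococcal nuclease ladder and a comet assay to distinguish chromatin damage from DNA breaks.

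Evidence for endogenous genes is thin, and laboratories report differing outcomes. Check each target in the cells being studied.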